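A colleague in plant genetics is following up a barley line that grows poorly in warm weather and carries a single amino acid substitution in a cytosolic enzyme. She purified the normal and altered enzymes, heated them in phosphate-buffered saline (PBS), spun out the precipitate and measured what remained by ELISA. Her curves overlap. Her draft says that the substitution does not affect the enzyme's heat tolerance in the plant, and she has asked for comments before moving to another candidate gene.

The draft goes further than the measurement allows. Barley cytosol is packed with macromolecules, and this crowding encourages partly unfolded proteins to stick together. A variant can look normal in dilute saline and still be clearly less stable when crowded. Before dropping the gene, she should heat both enzymes with and without a crowder.

First, she should bring each enzyme to 1 mg/ml in PBS, pH 7.4, containing 0.1% polyethylene glycol, an amount too small to crowd. She should dissolve Ficoll 70 to 40% (w/v) in that buffer. Using a positive-displacement pipette, she then combines one volume of enzyme with three of Ficoll stock or plain buffer, giving 250 μg/ml enzyme in 30% or no Ficoll.

Next, she should heat the four mixtures together for two hours, at least in triplicate, with matching tubes at 4°C. A pilot over 37–70°C, extended downwards if needed, will locate the transitions for sampling at 2°C intervals. The tubes are then chilled and spun at 10,000 × g for 20 minutes, and the supernatants are read by polyclonal ELISA.

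Each reading becomes a percentage of its own mixture's cold control. She should fit the midpoint, T50, and calculate ΔT50 = T50(variant) − T50(wild type) in each medium. The deciding quantity is ΔT50(Ficoll) − ΔT50(buffer). A confidence interval below zero shows that Ficoll selectively disadvantages the variant.

Because Ficoll slows pelleting and can affect ELISA, she should confirm the result with cooled samples diluted to one low Ficoll concentration before spinning, using matched standards. Native PAGE will reveal soluble oligomers, and a Ficoll titration alongside dextran and sucrose will test whether crowding is responsible.

Evidence for such hidden defects is thin, so her enzyme may prove normal. Either way, her conclusion should concern irreversible loss of already folded protein, since this assay does not measure folding in the plant.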